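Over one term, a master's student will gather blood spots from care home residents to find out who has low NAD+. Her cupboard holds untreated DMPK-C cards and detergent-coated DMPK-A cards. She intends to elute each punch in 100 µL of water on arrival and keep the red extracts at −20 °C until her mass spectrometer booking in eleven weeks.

Question 1. Will this schedule identify the residents with low NAD+?

It may miss them. Prompt elution limits losses on the card, but NAD+ can then climb in the freezer to between one and a half and almost three times its starting level. Detergent coating does not prevent this. The red colour shows that protein has eluted, possibly including active enzymes.

Question 2. Which change matters most?

She should mix 200 µL of acetonitrile into each 100 µL of eluate before freezing, since adding it at thawing reverses nothing. Labelled internal standard belongs in the elution water. Ordering guanidinium-coated DMPK-B cards would also prevent the climb, although they still need refrigeration and early extraction.

Question 3. How can she tell whether it worked?

The time course is unknown, so she should measure aliquots on day zero and at eleven weeks from several donors, some with low NAD+. Stability is 100 × stored/initial concentration, and anything above 115% fails just as anything below 85% does. Time on the card needs its own test.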